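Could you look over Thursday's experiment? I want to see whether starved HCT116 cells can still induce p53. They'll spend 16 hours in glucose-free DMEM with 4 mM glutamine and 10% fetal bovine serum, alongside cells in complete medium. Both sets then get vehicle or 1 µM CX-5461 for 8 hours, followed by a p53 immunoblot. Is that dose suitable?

Yes, 1 µM is suitable. That dose becomes a problem when HCT116 cells are short of glutamine: with it withdrawn, pre-rRNA fails to fall and p53 stays flat until more drug is given. Your medium keeps glutamine and serum, and removing glucose alone leaves 1 µM able to activate p53.

Follow your schedule, load equal protein from the four conditions on one gel, and normalise p53 to a loading control. Report induction as the treated signal divided by the vehicle signal from the same medium.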